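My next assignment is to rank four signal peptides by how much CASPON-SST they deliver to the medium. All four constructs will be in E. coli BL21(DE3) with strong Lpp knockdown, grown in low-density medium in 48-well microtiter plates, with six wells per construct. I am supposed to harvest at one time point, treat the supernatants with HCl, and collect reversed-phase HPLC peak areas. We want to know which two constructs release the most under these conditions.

Strong Lpp knockdown together with this peptide makes me pause over the assay. In stirred-tank fed-batch cultures, acid treatment and HPLC often miss almost all extracellular CASPON-SST, even when a gel shows it plainly. For samples like those, I would quantify untreated supernatant by SDS-PAGE.

My cultures, though, will be in microtiter plates and low-density medium. In that setting HPLC agrees with the gel for this peptide, even with strong knockdown. The planned assay suits the question, and running dilution series on gels for every well would be unnecessary work.

What I do need is consistent handling. I will spread the constructs across the plate, harvest them together, pellet the cells, and give every supernatant the same HCl treatment. Purified CASPON-SST will supply the calibration curve. I will convert each peak area to a concentration, correct for the volume of acid and any further dilution, and calculate the mean and spread for each construct.

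I will book the HPLC and select the two constructs with the highest mean titers.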